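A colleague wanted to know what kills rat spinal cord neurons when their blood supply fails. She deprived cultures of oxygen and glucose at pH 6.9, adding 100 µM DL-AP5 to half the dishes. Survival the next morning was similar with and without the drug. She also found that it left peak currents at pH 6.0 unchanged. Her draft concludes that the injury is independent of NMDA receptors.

Doubling the dose of DL-AP5 to stand in for D-AP5 is common practice, but it assumes that the L-isomer does nothing. Like glutamate, aspartate, NMDA and AMPA, that isomer directly strengthens currents through acid-sensing ASIC1a channels near pH 7.0. Her dose cannot be presumed inert. The pH 6.0 check offers no reassurance, because the peak is already saturated there.

The draft should say only that DL-AP5 did not protect. Whether L-AP5 actually offsets protection is unproven, and the limited evidence may not extend to spinal cultures. She can check by applying the isomers separately during steps from pH 7.4 to 7.0.

The essential revision is to compare vehicle with 50 µM D-AP5, both in the presence and in the absence of 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. She should match final pH within 0.02 units and assay the medium for glutamate. Replacing the racemate alone leaves the question open, since even clean antagonists can increase glutamate during deprivation and intensify ASIC-driven injury. A benefit emerging only under ASIC1a inhibition would argue against her conclusion.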